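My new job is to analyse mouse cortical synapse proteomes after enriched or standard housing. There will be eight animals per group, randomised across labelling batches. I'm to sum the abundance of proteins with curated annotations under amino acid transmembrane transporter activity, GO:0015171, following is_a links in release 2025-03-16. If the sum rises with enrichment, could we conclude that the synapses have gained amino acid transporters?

I'd normally fret about batch differences, but randomisation should keep them from tracking housing.

The name on this sum bothers me more. It comes from the top of a hierarchy, while the evidence was gathered for entries near the bottom. Any unsound connection between the two lets well-documented items count towards something that they aren't, and summing hides which ones moved.

Synaptic preparations are rich in AMPA and NMDA receptors. If the mouse annotations pull those in, a gain in receptors could raise the total with no change in carriers. I couldn't conclude anything about transporters from the sum alone.

The underlying trouble is that a GO is_a link can be false. This release puts glutamate-gated ion channels, GO:0004970, inside the amino acid transporter class, when glutamate only gates a flow of inorganic ions. I'll list which terms supply our mouse proteins, and test each definition for passage of an amino acid across the membrane. Then I'll remove GO:0004970 and all its descendants, rebuild the set from direct annotations, and make sure that receptor subunits are absent while known glutamate carriers remain. That is the set I'll sum.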